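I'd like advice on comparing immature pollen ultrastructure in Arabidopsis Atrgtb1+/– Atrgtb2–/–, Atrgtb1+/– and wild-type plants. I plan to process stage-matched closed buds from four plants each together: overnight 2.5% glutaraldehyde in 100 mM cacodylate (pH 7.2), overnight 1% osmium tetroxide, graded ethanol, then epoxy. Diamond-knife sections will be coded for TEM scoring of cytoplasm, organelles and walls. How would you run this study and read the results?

Your pollen's genotype is set at meiosis. In Atrgtb1+/– Atrgtb2–/– plants, half the microspores should lack both genes and half should retain RGTB1. In Atrgtb1+/– plants, half lack RGTB1 but all retain RGTB2. A defect caused by losing both in the pollen should therefore give two populations within one anther.

The grains next pass through fixative, ethanol and resin, where poor penetration or osmotic stress could shrink them and disrupt their cytoplasm. To mislead you, that damage would have to affect a large share of grains in just one genotype. With matched buds processed together and coded sections, that is unlikely. Wild type shows the background damage, and well-preserved neighbours in the same locule show that reagents arrived. Ethanol can extract some coat lipid, but osmium limits this and the loss applies across genotypes.

Grains could also escape from cut anthers, and collapsed ones appear in fewer sections because they are smaller. Keeping locules intact and counting empty walls should make this a modest bias in the percentage, without hiding a substantial defect.

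I would run it as planned. Open the sepals, vacuum-infiltrate the fixative, infiltrate epoxy slowly, and confirm stage in semithin sections using the tapetum and normal grains. Score every profile in selected locules for cytoplasmic retraction, vacuoles, endomembranes, intine and exine, then summarise by plant.

Abnormalities in up to about half the grains of Atrgtb1+/– Atrgtb2–/– plants, with few in either comparison group, would support a real, redundant requirement for RGTB in pollen. Fewer may be affected early, while inherited protein persists. Changes in nearly all grains or in the tapetum would instead suggest a parental effect or RGTB2 loss alone, which Atrgtb2–/– plants would help distinguish. TEM cannot genotype individual grains, so identifying the abnormal class as double mutant remains an inference from segregation.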